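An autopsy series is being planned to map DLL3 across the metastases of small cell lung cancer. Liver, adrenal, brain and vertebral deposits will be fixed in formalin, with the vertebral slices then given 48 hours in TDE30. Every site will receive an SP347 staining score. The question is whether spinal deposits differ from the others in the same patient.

Each score reflects both biology and processing, and here only vertebrae receive acid. In cell blocks, prolonged TDE30 reduces real staining and can introduce false membranous staining, the latter resting on visual impressions of A549 alone. If bone behaves likewise, which is unproven, vertebral scores could move either way.

To isolate processing, hold biology constant. Fix known negative and low-positive soft tissue in formalin for 24 hours, bisect each, and decalcify one piece for the longest intended time. Stain both pieces with SP347 and a negative reagent control. Gains in the negative reveal false positives, and losses in the low-positive reveal under-scoring. Use Kristensen solution (8 N formic acid and 1 N sodium formate, 1:1) for the vertebrae and these controls, since it leaves cell-block staining detectably unchanged in strength.

Why would TDE30 make negative cells stain? Nobody knows for certain. Its pH of 0.1 is one guess, but detection background or a quirk of trypsinised A549 cells could also explain it.

Whatever the cause, map vertebrae normally only if both controls are unchanged. Otherwise, leave membranous-only, weak and negative deposits unassigned pending better-preserved samples.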